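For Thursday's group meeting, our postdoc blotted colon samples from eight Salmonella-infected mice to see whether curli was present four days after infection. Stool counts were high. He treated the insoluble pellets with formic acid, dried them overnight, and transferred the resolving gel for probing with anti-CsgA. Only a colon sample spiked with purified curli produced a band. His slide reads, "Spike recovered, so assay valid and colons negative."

The slide claims too much. Added curli may dissociate more readily than fibers formed in tissue, which can survive a single acid treatment and remain in the well. He never transferred that part of the gel.

He should prepare fresh SDS-insoluble, water-washed pellets from 50 mg of tissue powder, including cecum if available. Each pellet gets 500 µL of 90% formic acid in a fume hood, an hour at −80°C, and 24 hours in an acid-compatible lyophilizer. That whole cycle must be done three times, with new acid each time. He can then take up the residue in 50 µL of SDS sample buffer, clarify it, and promptly run 20 µL without boiling.

The membrane must cover the wells. Released CsgA appears near 15–17 kDa and as a dimer, whereas signal only in a well calls for more cycles. Uninfected colon, handled identically, checks for nonspecific staining.

Three cycles are not known to be optimal or complete. Comparing equal aliquots after zero, one and three will show whether signal moves into the bands.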